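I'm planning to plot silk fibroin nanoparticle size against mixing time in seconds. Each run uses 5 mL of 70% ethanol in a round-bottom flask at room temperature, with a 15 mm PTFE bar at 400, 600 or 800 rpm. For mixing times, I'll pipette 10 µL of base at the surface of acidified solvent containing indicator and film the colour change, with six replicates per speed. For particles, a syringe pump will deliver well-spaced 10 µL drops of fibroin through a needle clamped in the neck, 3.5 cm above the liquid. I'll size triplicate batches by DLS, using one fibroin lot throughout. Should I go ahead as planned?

Your film will record how long the added base takes to spread and neutralise the acid. Any motion that disperses it shortens that time, whether it comes from the stir bar or from the addition itself, so the number applies to your fibroin only if the two arrive similarly.

Much of the design already matches. Both additions are 10 µL, well-spaced drops limit overlap between mixing events, and one fibroin lot removes lot variation from the sizes. Six replicates should handle random error in reading the colour change, although they cannot remove a systematic difference in delivery.

That difference looks substantial. A drop falling 3.5 cm lands at about 0.8 m/s, whereas the tips of your 15 mm bar move at only about 0.3 to 0.6 m/s. A 10 µL drop is roughly 2.7 mm across, and at that speed it can crater the surface and drive material well into a pool only a centimetre or so deep. Base released at the surface gets no such impact, just a variable push from the pipette. Because fibroin begins to desolvate as soon as it meets the ethanol, this early dispersal could matter greatly for size.

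Stirring may still control the final disappearance of colour, but you cannot assume the impact adds a constant offset. It probably contributes most at 400 rpm, so it could change the shape of your plot as well as the values in seconds.

As planned, you risk plotting size against mixing times that your particles never experienced. Measure those times with the base delivered through the same pump and needle, at the same height and landing position, and check that its drops are still about 10 µL. The particle runs can then go ahead unchanged.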